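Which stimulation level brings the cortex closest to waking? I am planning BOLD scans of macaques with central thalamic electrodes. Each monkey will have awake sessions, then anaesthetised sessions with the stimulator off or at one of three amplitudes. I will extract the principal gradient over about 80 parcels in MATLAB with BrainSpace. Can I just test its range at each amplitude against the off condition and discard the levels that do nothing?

Run several kernel and density settings before you discard any amplitude. In this preparation, the defaults register an increase in range with weak central thalamic stimulation, yet are inconclusive for stronger stimulation that is more arousing. A cosine kernel registers both. You could end up throwing out a useful level.

1. Write down your primary analysis before seeing the results.

2. Embed each scan with the defaults: normalized angle, 10% density and alpha 0.5. Density means the share of connections kept.

3. Repeat with cosine at 10%. This is the most important addition for your question.

4. Repeat with normalized angle at 50% and 90%, which distinguish more anaesthetic conditions from waking than the defaults do. Leave alpha alone, since moving it to 0.1 or 0.9 yields the same conclusions.

5. Take the principal gradient's maximum minus its minimum for every scan. Under each setting, compare each amplitude with off and see how near it comes to the awake range.

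6. Standardize each contrast as (mean range on − mean range off) / scan-to-scan standard deviation, working within monkeys and using that setting's own standard deviation.

7. Check head motion and whether each graph is close to splitting into pieces. Compare the standardized effects in scans that have neither problem.

The last two steps matter because extra detections probably reflect better sensitivity to real changes, but could also come from similar effects that noise pushes just past the threshold. If an alternative consistently enlarges the effects without changing their direction in those good scans, prespecify it for new data. If it does not, stay with your plan, claim no improvement, and say that any conflicting results depend on the pipeline.

Publish all four settings either way. Shortlist the amplitude that comes closest to waking under your primary analysis, and retain for follow-up any level on which the settings disagree.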